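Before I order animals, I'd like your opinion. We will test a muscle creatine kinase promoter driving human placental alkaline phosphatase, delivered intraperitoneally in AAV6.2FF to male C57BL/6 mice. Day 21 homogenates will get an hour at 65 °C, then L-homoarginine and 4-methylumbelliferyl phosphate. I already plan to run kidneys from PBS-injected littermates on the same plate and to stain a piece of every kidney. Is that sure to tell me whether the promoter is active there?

It will protect you from wrongly calling the promoter leaky, but it cannot guarantee a yes or no about kidney expression. Under these conditions, kidney homogenates from male C57BL/6 mice give high readings even after PBS alone, while fixed kidney can show no reporter staining at all. Your littermates will expose that background. A little true expression, however, could be lost within it and also be too faint to stain. Your design can thus support a positive finding, but it cannot prove that the promoter is silent.

Here is how I would carry it out. First, assay kidney and liver from about three uninjected or PBS mice, loading 30 µg protein per well, with a buffer blank and placental phosphatase standards. Should kidney slopes be as low as liver and the blank in your hands, kidney needs no special treatment.

Next, process the PBS and vector kidneys together, as you intend. Protect this comparison above everything else, since no other organ or blank can replace it. At harvest, put part of each kidney into paraformaldehyde, then stain with nitroblue tetrazolium and X-Phos. Include PBS kidney and add a known positive tissue, so that you can recognize a failed stain.

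Finally, settle your interpretation in advance. Activity above the PBS kidneys, backed by staining or reporter mRNA, counts as expression. Similarly high activity in both groups with negative staining counts as background. In that event, drop kidney from the quantitative comparison, give the reason, and write that staining detected no reporter. If the control kidneys are lost or you have no working independent readout, describe kidney as unresolved and make no claim of leakage from it.

Order the animals, add the positive staining control, and go ahead with those rules.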